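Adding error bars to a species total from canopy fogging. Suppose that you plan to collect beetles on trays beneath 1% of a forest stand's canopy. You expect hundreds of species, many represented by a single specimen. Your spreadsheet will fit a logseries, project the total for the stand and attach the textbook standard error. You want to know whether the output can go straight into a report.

Replace that standard error if it comes from Fisher's variance. At 1% sampling, the real one is roughly three to five times larger, even with perfectly logseries abundances.

Enter species count s, beetle count n, tray area a and stand area A. Solve s = α ln(1 + n/α), then compute ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). The area-based variance is V ≈ U + (U/α − X + x)² × α/(s/α − x).

This restores about 95% coverage under the model, though coverage for clumped beetles is unsettled. Publish S ± 1.96√V, stating that it assumes a stand-wide logseries.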